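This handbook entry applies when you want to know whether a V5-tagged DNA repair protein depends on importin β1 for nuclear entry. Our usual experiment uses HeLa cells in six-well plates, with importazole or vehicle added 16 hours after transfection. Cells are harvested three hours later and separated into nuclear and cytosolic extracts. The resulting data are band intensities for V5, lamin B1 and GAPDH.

1. **Always include a non-nuclear V5 construct with the same promoter, with and without drug.** Importazole can lower transient expression overall, so a weaker nuclear band alone does not establish blocked import. This control's cytosolic change estimates the general loss, and its nuclear band defines background.
2. **Blot whole lysate for each construct.** The effect rests on narrow evidence, differs among laboratories, and may affect your two proteins unequally. If totals plunge, test viability and cut the dose or exposure.
3. **Probe both extracts for both markers.** Cross-contamination blurs the comparison.
4. **Calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle).** Here N is nuclear V5 over lamin B1, and C is cytosolic V5 over GAPDH. A loss shared by both compartments cancels, although R becomes unreliable near nuclear background.
5. **Require R below one across at least three independent experiments, with no similar nuclear loss in the control.** This shows that nuclear depletion exceeds the overall decline.
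6. **Do not require cytosolic accumulation.** That band may weaken slightly during a real import block.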